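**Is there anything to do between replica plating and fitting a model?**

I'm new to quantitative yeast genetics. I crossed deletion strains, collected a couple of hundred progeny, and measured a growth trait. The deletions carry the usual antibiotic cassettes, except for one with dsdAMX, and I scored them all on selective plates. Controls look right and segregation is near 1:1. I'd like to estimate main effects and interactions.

**Best answer**

Yes, genotype the dsdAMX locus by PCR in all the progeny first. D-serine scoring can be considerably less reliable than antibiotic scoring. Your controls don't cover every progeny background, and false positives can offset false negatives to preserve 1:1. Random miscalls in a tenth of the strains shrink that locus's effects by about a fifth, while fitness-related miscalls can fabricate interactions.

Work from the phenotyped stocks. Pair a primer outside the locus with one in the cassette and one in the native gene, placed to give different band sizes. Include each parent and a no-DNA tube. Redo reactions without bands, and restreak and check ploidy for those with two.

Also sample about 30 strains across genotypes at the antibiotic loci, fully typing any locus with confirmed mistakes.

Retest plate/PCR conflicts from single colonies, keep both original calls, and analyze a separate final column with unresolved entries missing. The evidence on error frequency is slim, so calculate yours. Once plates have matched PCR across your genotypes on your medium, plates alone are reasonable.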